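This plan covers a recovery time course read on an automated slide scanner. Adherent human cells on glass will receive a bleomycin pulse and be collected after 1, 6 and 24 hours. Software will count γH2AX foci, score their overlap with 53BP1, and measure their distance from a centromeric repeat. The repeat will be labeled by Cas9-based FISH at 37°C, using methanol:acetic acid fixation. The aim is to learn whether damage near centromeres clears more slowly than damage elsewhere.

Every slide must finish both antibody incubations before it touches acid. Acid applied earlier removes histones and would make late, lightly damaged samples look fully repaired. Bound antibodies withstand it without crosslinking.

Slides will pass through prechilled methanol (5 minutes, −20°C), PBS, 1% BSA, primaries (overnight, 4°C) and fluorescent secondaries (one hour, room temperature). Fresh, cold 1:1 methanol:acetic acid (20 minutes, −20°C), three PBS washes and FISH will follow.

Sampling will assume that methanol-only counts carry over, beginning at 50 cells per time point per replicate and adjusting for variance. The software will be tuned on slides that have completed FISH, because signal-to-background can sink to about a third. Overlap scores can also decline, so they will be compared only within this protocol.

Because validation is limited and laboratories report mixed outcomes, a pilot will test each antibody over a dose range with no acid, acid before staining and acid afterward. Scanning will begin only if the last reproduces the first, including on a recount after FISH.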